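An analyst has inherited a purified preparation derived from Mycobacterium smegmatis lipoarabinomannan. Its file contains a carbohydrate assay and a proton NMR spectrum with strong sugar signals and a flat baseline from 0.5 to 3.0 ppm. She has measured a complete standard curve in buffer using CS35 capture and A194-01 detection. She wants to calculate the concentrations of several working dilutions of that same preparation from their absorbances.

Use the preparation as it is and interpolate from an ordinary four-parameter logistic fit. Alkaline pretreatment helps this sandwich when LAM carries esters, which probably mask its arabinan termini. Succinate would appear near 2.4–2.6 ppm, however, and acetyl and fatty acyl signals would also fall within the empty region of this spectrum. Base has essentially nothing to remove.

The calculation follows from how the color arises. Wells without antigen give a background A. Increasing antigen recruits more detection antibody until the response reaches a plateau D. At concentration x, the fraction of that span reached is approximately x^h / (E^h + x^h), where E is the EC50 and h describes steepness. Absorbance is therefore y = A + (D − A)x^h / (E^h + x^h).

Rearranging gives x = E[(y − A) / (D − y)]^(1/h). Apply this to each reading and multiply by any further dilution made for the plate. Rerun samples lying near either plateau at a more suitable dilution. Because standards and unknowns share one source, their epitope accessibility matches and no correction is needed.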